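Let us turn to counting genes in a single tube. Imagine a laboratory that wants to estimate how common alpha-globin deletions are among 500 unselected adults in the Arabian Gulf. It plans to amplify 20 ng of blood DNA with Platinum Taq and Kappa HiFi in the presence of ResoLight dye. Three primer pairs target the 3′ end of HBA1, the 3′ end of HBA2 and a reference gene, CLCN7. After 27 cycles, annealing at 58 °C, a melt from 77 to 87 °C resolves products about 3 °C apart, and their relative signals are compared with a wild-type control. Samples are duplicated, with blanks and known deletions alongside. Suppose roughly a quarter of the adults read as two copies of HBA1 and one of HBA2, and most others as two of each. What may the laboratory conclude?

We start at the chromosome, where we count only the 3′ ends. The common −α3.7 deletion fuses the front of HBA2 to the back of HBA1, so it reads as a lost HBA2. The −α4.2 deletion reads identically, although both truly remove one gene.

Extraction should recover all three targets alike, and 20 ng gives us roughly 6,000 copies of each, so sampling loses little. During amplification, could a variant leave one HBA2 copy behind? Stop-codon and polyadenylation variants lie in this region, and the latter are established in the Gulf. But dropout needs a disruptive mismatch under a primer, and explaining our result would take about 125 such people. Carriers are probably a few percent at most, whereas −α3.7 is very common.

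At the melt, could one product pass for another? An internal substitution usually shifts melting by about a degree or less, distorting a peak without moving it 3 °C. Our known deletions check that the final ratios resolve one copy from two.

We may therefore conclude that about 25% of these adults, give or take four percentage points, are heterozygous for a single-gene alpha deletion, most probably −α3.7. Naming the deletion requires gap-PCR, and reading two of each does not exclude non-deletional thalassaemia.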